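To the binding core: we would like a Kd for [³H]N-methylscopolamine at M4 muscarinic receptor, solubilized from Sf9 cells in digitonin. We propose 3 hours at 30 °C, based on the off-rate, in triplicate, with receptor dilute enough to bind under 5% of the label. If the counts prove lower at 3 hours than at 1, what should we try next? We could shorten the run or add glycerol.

Ligand depletion is the customary concern, but with under 5% bound it can be ignored.

Both of your fixes assume that a falling signal means damaged material. Yet a signal can also fall on its way to equilibrium, when something fills quickly and then relaxes into a state that holds less. Early on, the two look alike, and what helps to separate them is where the fall ends.

If your sites are relaxing, a shorter run would capture more of the temporary excess and exaggerate affinity or capacity. For M4 this is only a suspicion, prompted by its relative M2. Prepared and assayed your way, M2 overshoots at about 20 minutes, apparently drifts to lower affinity, and is steady between 9 and 21 hours. It needs about 15 hours, which its off-rate gives no hint of.

We would therefore try a longer time course next. Send enough extract for concentrations below, near and above the expected Kd, sampled frequently for an hour and then at 3, 6, 9, 15 and 21 hours. Continuing loss would suggest inactivation and justify trying a stabilizer. A steady, nonzero level would favor redistribution, and we would then measure your Kd at a time when all three concentrations have leveled off.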